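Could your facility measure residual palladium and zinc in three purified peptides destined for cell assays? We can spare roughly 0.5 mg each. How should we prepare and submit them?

Yes, this is a job for ICP-MS, and 0.5 mg of each is enough to measure both metals in one digest. Digested and made up to 5 mL, that amount typically allows quantification of palladium to around 1 ppm in the solid. Zinc is usually limited to tens of ppm by background contamination, so clean handling matters most.

1. Take material from the final batch and salt form that will go on the cells, since further processing can change the metal content.
2. Weigh each sample on a microbalance into a metal-free polypropylene tube and record the exact mass. Without a microbalance, dispense an aliquot of a fully dissolved stock of known concentration and freeze-dry it.
3. Avoid glass, metal spatulas, rubber closures and contact with gloves, which are a common source of zinc.
4. Include two empty tubes from the same pack and a process blank, ideally blank HPLC eluent dried down like your fractions.
5. Send the samples dry and undigested, labelled with mass, molecular weight and counterion. Tell us which metals were used in the synthesis, any hazards and your highest assay concentration.

We would digest them in nitric acid with some hydrochloric acid, which keeps palladium in solution. There is little material for repeats, so request a spike recovery on part of each digest when you book, and confirm cost, turnaround and reporting limits then.

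If the peptides are already in DMSO, check with us first and supply the same solvent as a blank. Testing the stock has the advantage of capturing contamination introduced during dissolution.

For perspective, 100 ppm of palladium in a 1 kDa peptide dosed at 100 µM gives only about 0.1 µM metal, and serum-containing medium already has micromolar zinc. If a result is high, repurify by HPLC, using a thiol scavenger first for palladium, and run a matching metal salt control in the assay.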